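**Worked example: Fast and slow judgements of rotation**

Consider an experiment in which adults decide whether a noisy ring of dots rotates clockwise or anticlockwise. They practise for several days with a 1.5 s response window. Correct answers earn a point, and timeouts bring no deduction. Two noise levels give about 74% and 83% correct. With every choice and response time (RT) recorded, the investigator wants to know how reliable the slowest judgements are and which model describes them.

A time limit can change decisions even when exceeding it is unpunished. Observers appear to reduce the evidence they demand as the trial proceeds, until almost none is needed. Both rotation curves should therefore crest early and fall gradually towards 50% at 1.5 s, with timeouts remaining rare. A truncated fixed-bound model with variable drift instead predicts a plateau above chance.

Begin by tabulating timeouts for each observer at each noise level. Then fit the probability p of a correct choice to the unbinned trials:

logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0)

The constraint b1 ≥ 0 lets the first segment accommodate early guesses. Select a by searching a grid for minimum squared error. Calculate p at 1.5 s from each fit and give a confidence interval across observers. A final RT bin is a poor substitute, since its earlier responses inflate the estimate.

Because few responses occur at the limit, this estimate relies on gradual change. Inspect the RT tail for smoothness, and repeat the regression on fixed-bound simulations to learn whether it produces chance endpoints spuriously.

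Interpretation rests on finding a steep decline, roughly chance final accuracy and scarce timeouts all at once. Variable drift can mimic the decline, but pushing it near chance makes too many trials overrun.

Finally, compare fixed bounds with a model in which both accumulators receive an identical, growing urgency signal. Allow drift variability in each, and leave the signal's offset and shape free, since urgency may build steadily. BIC is barely sensitive to the sparse late trials, so also ask which model reproduces timeouts and late accuracy.

These checks matter because findings are mixed between laboratories, and support comes from practised adults viewing motion under 1.4–1.5 s deadlines. The endpoint should not be assumed for unfamiliar, subsecond, very generous or frequently missed limits.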